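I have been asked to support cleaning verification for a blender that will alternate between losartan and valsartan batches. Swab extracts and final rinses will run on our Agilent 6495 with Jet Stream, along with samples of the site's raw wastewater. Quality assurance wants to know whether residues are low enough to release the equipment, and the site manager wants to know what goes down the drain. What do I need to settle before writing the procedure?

A clean-looking swab only supports release if my method can measure below the residue limit, so I should settle the mobile phase first. By habit I would use 0.1% formic acid. Yet on at least one instrument of this model and source, most sartans give roughly tenfold more [M+H]+ signal with 1 mM ammonium fluoride.

1. I will use 1 mM ammonium fluoride, about 37 mg/L, in place of the acid. Solvent standards injected at 2 µL should be quantifiable down to a few tenths of a ng/mL. Limits in real samples may not improve tenfold, so I will establish those, along with swab recovery.

2. For the wastewater, I will add labeled surrogates to 100 mL of filtered sample at pH 6.5–7.5 and load a 150 mg mixed-mode weak anion exchanger. I will rinse with 10 mL of water, dry it, and remove neutrals and bases with 5 mL of methanol. The acids elute in 2 mL of methanol:ammonia (98:2, made from 7 M methanolic ammonia). After evaporating, I will adjust to 1 mL and add 20 µL of formic acid. If I report the breakdown product valsartan acid, it needs its own labeled surrogate, since suppression takes about a third of its signal.

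3. I will spike each kind of extract at 5–10 ng/mL and inject 2 µL three times per additive. The column, gradient and source settings will stay fixed. I will flush at the changeover and widen the acquisition windows in case peaks move.

4. I will compare area and signal-to-noise on each drug's weaker transition, concentrating on whichever drug is hardest to measure at its residue limit.

If fluoride brings that drug no improvement in signal-to-noise, I will revert to formic acid. Otherwise, the release procedure will specify ammonium fluoride.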